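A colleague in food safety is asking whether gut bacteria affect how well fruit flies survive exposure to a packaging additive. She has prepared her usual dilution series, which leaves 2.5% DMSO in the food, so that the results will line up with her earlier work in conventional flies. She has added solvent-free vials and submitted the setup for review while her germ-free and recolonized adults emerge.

Deaths among germ-free flies on 2.5% DMSO can come from the solvent itself, even where conventional flies stay healthy. Her extra vials would detect this without rescuing the additive's curve. She should remake the stocks at 400 times each dose, check that they dissolve, and use 0.25% DMSO throughout, repeating the conventional series for comparability. That level has limited support, so each microbial group needs both vehicle and solvent-free vials, the recolonized group included. If any pair disagrees, she should repeat with less solvent before judging doses against their group's vehicle.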